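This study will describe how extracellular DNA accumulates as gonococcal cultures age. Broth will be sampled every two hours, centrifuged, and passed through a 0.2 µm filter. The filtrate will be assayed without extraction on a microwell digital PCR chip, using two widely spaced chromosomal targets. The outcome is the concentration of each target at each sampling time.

Positive wells arise when target-bearing material is distributed at random across the chip and then amplified. When a sample contains whole gonococci, contact with PCR reagents can release their DNA before partitioning, which lowers cell counts and inflates apparent free DNA. Such samples call for loading cells in medium first, followed by mix and oil. Here, centrifugation and filtration remove the cells before any reagent is added, so that source of error is absent and ordinary premixing is appropriate.

Each filtrate will be diluted, combined with master mix, loaded in one pass, sealed and cycled. For each target, mean copies per well will be calculated as −ln(q), with q the fraction of wells negative for that target. This value will be divided by the well volume and multiplied by the overall dilution from filtrate to reaction. Double-positive wells will count toward both targets and will not be interpreted as cells.

Uninoculated medium will serve as the blank, and a second dilution will check for inhibition. Concentrations will be plotted against culture age.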